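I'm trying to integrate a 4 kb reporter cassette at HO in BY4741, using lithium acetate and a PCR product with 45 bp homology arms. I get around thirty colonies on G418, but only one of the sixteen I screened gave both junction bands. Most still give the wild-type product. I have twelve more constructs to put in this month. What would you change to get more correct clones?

I'd lengthen the homology to about 500 bp, since 45 bp arms target a 4 kb cassette poorly.

1. Clone all twelve into one HO integration vector with long arms. Digest to release the insert and transform about 1 µg.
2. Use log-phase cells, heat shock for 40 minutes at 42°C, and recover for 3 to 4 h in YPD before plating on 200 µg/mL G418. Include a no-DNA control.
3. Restreak large colonies, then check both junctions and loss of the wild-type band.

Check your current PCR template too. If it has a yeast origin, carryover could explain those wild-type colonies, and DpnI plus gel purification should fix it.

If you'd rather not reclone, cotransform a Cas9 plasmid that cuts within the HO region you're replacing, which usually makes short arms sufficient.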